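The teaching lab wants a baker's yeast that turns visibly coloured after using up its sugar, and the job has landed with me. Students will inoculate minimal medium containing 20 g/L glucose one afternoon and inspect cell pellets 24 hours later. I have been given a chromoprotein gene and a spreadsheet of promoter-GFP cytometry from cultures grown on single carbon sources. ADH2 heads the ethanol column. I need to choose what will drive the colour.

Visible colour takes plenty of protein, and the ethanol column cannot tell me how much will be there by class time. Yeast that has just finished its glucose behaves differently from yeast grown on ethanol. In this medium, ADH2 might reach only a few percent of its listed strength.

HXT7 climbs across the diauxic shift and peaks at about a day, so I will start there. SSA1 would be my pick for a class two days later. Those timings have limited support, so I need a rehearsal.

I will integrate matched GFP constructs for these three and TEF1 at one site, and grow them in MES-buffered class medium beside a GFP-free strain. I will follow glucose, ethanol and fluorescence from early growth to 24 hours, about four-hourly near the shift. For 5,000 to 10,000 freshly sampled cells, the channel means give N = FL / sqrt(FSC × SSC), which I will report as 100 × (N / Nref − 1) relative to the GFP-free strain.

The two with the best dim start and bright finish get the chromoprotein. Then I will check growth and actual pellet colour.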